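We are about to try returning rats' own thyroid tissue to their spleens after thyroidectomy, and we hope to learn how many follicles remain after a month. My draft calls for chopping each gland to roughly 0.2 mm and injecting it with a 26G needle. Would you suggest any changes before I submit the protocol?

Add a group with larger pieces. With genetically matched mouse thyroid in the spleen, 0.2 mm pieces given by fine needle are gone in a month, while 0.5–0.7 mm pieces given by wider needles last. Size or delivery might explain this. Results vary among labs, and autologous rat grafts may behave differently, so test it yourself. Inject equal masses of 0.2 and 0.7 mm pieces through one 20G needle, confirming arrival in some rats on day one and counting follicles in the rest at four weeks. Make 0.7 mm and 20G your provisional choice.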